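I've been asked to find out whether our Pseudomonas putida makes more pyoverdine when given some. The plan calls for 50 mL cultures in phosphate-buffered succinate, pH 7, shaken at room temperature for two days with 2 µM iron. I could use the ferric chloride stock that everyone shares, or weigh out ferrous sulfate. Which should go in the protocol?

Before choosing on convenience, I should ask what my zero dose really contains, since these cells can produce the thing I'm dosing. When a system has enough of an input from elsewhere, more tells me little about its importance. Some rhinoceros stem cells form germ-cell precursors best without a second helping of the growth factor BMP4, possibly because the earlier helping suffices.

My unplanned helping would come from the bacteria whenever they lack accessible iron. With ferric chloride in neutral phosphate, they do lack it, and the controls will be full of pigment. Added pyoverdine has the further property of delivering iron, so I could see a decrease and write off a real inducer.

I'd have guessed that shaking would oxidise ferrous iron and make the two choices equivalent. Yet fresh 2 µM ferrous sulfate can hold synthesis down for two days with no chelator, where ferric chloride switches it on. So I'll dissolve 27.8 mg of the heptahydrate in 100 mL, filter it, and promptly add 100 µL per flask. Pyoverdine, at zero or 1 to 10 µM, goes in beforehand, to catch the iron before it precipitates. As this is known from just one strain, I'll run ferric flasks too, and check that my ferrous controls grow with barely any pigment.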